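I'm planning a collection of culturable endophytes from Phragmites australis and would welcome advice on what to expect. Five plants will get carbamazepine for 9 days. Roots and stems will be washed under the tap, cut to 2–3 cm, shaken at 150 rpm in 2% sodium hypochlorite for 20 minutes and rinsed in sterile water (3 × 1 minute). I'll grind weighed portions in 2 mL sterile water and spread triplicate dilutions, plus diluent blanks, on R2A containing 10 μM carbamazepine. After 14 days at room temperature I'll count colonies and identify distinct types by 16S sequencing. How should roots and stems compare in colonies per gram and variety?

Roots are the main entry point for endophytes. They sit in a dense microbial community, release nutrients and offer openings where lateral roots emerge. Only a subset of their colonists reaches the stem, so both numbers and variety usually fall as you move upward. Carbamazepine at 10 μM is unlikely to change that, since it is only about 2.4 mg/L and R2A supplies far more accessible carbon. Growth on these plates therefore won't identify degraders.

The step that most deserves thought is the bleach. Twenty minutes in 2% hypochlorite is a strong treatment, and it can enter cut ends and air channels, killing some residents, especially in fine roots. To reverse the comparison, though, it would have to erase a root advantage that is often tenfold or more. Tissue consumes hypochlorite as it penetrates, so the interiors of sturdy 2–3 cm pieces should retain bacteria, and the hollow stems are exposed too. Expect it to lower recovery and perhaps narrow the gap. Plating the final rinse will help confirm that the colonies came from inside.

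Roots should most likely give more colonies per gram and more distinct types. As a rough estimate, expect 10³–10⁵ per gram of fresh root and 10²–10⁴ per gram of stem, with wide variation between plants. Pseudomonas, Rhizobium and other Proteobacteria should be prominent, alongside some Bacillus and Actinobacteria, with stems yielding a smaller, partly overlapping set.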